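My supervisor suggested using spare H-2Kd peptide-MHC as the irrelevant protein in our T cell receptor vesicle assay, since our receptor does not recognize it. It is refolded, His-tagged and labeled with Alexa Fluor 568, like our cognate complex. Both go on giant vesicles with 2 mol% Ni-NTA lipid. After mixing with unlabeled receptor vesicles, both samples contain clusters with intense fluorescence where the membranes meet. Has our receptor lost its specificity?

Your receptor may be fine. Having no known partner does not make a protein inert, and class I complexes prepared this way can accumulate between vesicles by binding themselves.

Leave out the receptor and image each complex at your working density, with CD2 alone as a negative control. Calculate background-corrected contact intensity over the two free-membrane intensities added together, across at least three preparations. Overlap gives 1, as a lipid dye should confirm, and self-binding gives more. Next, mark the receptor vesicles with a distinct lipid dye and judge specificity only where they meet MHC vesicles.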